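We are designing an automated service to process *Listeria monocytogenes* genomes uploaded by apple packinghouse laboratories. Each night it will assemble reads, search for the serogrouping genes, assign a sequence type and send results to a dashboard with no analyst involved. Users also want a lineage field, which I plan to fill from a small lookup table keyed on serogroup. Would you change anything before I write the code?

I would replace the lookup table, because the key IIb has more than one correct value. It usually corresponds to lineage I in apple packinghouses, but lineage III strains carrying ORF2819 also type as IIb. Your service would mislabel them while passing every quality check, since both the assembly and the gene search would be correct.

Have the lineage field start as "unconfirmed." After assembly, call alleles with a core-genome scheme, such as the one with 1,827 genes. Compute pairwise allele differences among the uploads and a fixed reference panel spanning all four lineages, then build a neighbor-joining tree. Fill the field only when a genome falls within an identified lineage branch.

Store the marker pattern and molecular serogroup in their own fields, and do not display them as an antigenic serotype. When they conflict with the tree, log the conflict and publish the tree's assignment.

Finally, put a public ST1512 genome in your test suite. Release the service only when that genome comes back as both serogroup IIb and lineage III.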